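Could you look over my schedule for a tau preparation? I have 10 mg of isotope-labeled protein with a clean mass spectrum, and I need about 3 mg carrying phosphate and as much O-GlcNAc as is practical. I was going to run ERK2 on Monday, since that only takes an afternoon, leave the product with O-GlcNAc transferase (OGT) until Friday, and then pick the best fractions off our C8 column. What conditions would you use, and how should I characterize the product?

Please save ERK2 for the very end, even though the preparation will take longer. OGT gives a partly modified mixture, and C8 enriches the sugar-bearing molecules only before phosphorylation. On your schedule, Friday's fractions would all have much the same sugar content, probably because phosphate heterogeneity swamps a small retention difference. Running the kinase first buys only about 40% more glycosylation, whereas running it last costs almost no phosphate.

First, set up your untreated tau at about 0.8 mM with 10 mM UDP-GlcNAc and 10 µM OGT, at pH 7.6 and 31°C. Leave it for three days, because one day gives less.

Second, heat it for 15 minutes at 75°C and spin out the precipitate. Elute the soluble protein from C8 with approximately 20–40% acetonitrile in 0.1% TFA over 25 minutes, keeping the fractions small.

Third, take a MALDI-TOF spectrum of every fraction. Its gain over your identically labeled starting protein, divided by 203 Da, is its mean GlcNAc count. Make sure the counts differ, then choose a cutoff that fits your target amount.

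Fourth, recycle everything below the cutoff. Lyophilize it, remove leftover acid by desalting into ammonium bicarbonate, and lyophilize once more. Repeat the first three steps and merge the good pools. You can expect around 3 mg with about two sugars per chain.

Fifth, desalt that material and incubate it at 100 µM with activated ERK2 and Mg-ATP at 37°C for five hours. Treat some unglycosylated tau in parallel.

Sixth, heat, centrifuge, desalt and lyophilize without discarding any tau, as another C8 run is unlikely to help.

Divide the new mass gain by 80 Da to count phosphates, which should number in the high teens for both samples. Calculate each site's occupancy from HSQC intensities as modified/(modified + unmodified), adding together peaks split by neighboring modifications. I cannot promise an exact advantage over your original order, because that is poorly measured, but a small parallel batch would tell you.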